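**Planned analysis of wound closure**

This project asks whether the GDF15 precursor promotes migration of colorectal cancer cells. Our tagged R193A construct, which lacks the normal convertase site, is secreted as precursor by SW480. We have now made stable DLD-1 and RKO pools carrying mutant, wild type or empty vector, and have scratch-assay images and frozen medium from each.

Most analysts would label the mutant pools "precursor only" and compare closure rates. Yet proteases differ between lines, and R193A still yields mature-sized protein in Caco-2, possibly through an untested motif at residues 209–212.

We will therefore scan the whole precursor for two arginines separated by two residues, then blot reduced medium from every pool beside SW480 medium. Within each line, we will compare mature / (mature + precursor) for mutant and wild type. Unless mature protein is negligible, we will change the host or construct before crediting migration to the precursor.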